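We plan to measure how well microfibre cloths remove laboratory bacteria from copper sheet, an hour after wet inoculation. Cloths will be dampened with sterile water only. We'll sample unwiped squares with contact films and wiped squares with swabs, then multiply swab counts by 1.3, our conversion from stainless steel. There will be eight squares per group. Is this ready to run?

Disinfectant carried into the cultures would be the common objection, but you are using only water. What stops me is a conversion travelling beyond the material that produced it. Such numbers preserve the original's properties, and hide real differences. Adult landmarks, for instance, place the depth at which slow brain waves flip polarity too shallow in rat pups, whose middle cortical layers have immature currents.

Your multiplier supposes that cells from copper tolerate swabbing as well as cells from steel. It will understate what remains on wiped squares, so even a useless cloth could appear to remove 99% or more.

Change the sampling first. On copper, contact films typically recover 100–1,000 times as many colonies as swabs, probably because gel lets injured cells recover whereas rubbing and vortexing finish them off. Use hydrated Petrifilm for both groups, on equal areas at the same time after inoculation. Calculate removal as the difference in mean log10 counts. If you also collect swabs, take them from both groups and analyse them separately.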